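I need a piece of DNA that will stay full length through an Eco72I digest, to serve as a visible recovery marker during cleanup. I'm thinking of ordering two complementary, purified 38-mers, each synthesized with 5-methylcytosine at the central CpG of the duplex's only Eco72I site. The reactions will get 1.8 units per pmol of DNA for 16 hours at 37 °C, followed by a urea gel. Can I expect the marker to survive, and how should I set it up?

You can expect it to survive almost completely. The case that catches people out is a short duplex with 5-methylcytosine on only one strand of the central CpG. Eco72I partly cuts that DNA under your conditions, whichever strand is modified. It can arise when a methylated oligo is paired with a plain partner, or when an enzymatic methylation stops short.

Both of your strands will have the methyl group built in during synthesis, so annealing gives a fully methylated site. Short duplexes of that kind resist the very dose and time you intend to use. You can go ahead with a normal setup.

1. Check on the order form that each oligo has its modification at the site's central CpG, and review the supplier's quality report when they arrive.
2. Combine equal molar amounts in annealing buffer, heat to 95 °C for a few minutes and cool slowly to room temperature. Do this in a separate tube from your other DNA.
3. Add enough annealed marker to each reaction to give a clear band, making sure that no expected product runs at 38 nucleotides. Save an equal portion as an input reference.
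4. Digest with 1.8 units per pmol for 16 hours at 37 °C, as planned. Include your usual unmethylated substrate, whose complete cleavage shows that the enzyme is working.
5. Carry out the cleanup, denature the recovered DNA in loading buffer and run it beside the input reference. A 20% polyacrylamide gel containing 8 M urea suits this size.
6. Compare the full-length marker bands. Because digestion removes very little of this duplex, a substantial drop points to loss during handling.

Singly methylated controls and a partial-cutting correction would add nothing here, as you aren't trying to infer an unknown methylation state. Order the two modified oligos and use the duplex as your recovery marker.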